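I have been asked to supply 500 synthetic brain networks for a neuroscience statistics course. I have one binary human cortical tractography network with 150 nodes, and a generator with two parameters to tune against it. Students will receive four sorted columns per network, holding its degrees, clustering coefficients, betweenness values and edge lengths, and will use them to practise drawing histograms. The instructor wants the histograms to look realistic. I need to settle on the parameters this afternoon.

Rejecting this generator for misplacing connections would be a rushed verdict, and would throw away something fit for the job. I was tempted because I know how max(KS) can flatter a model. It is more sensitive to moved short edges than to moved long ones of matched length, while the long ones have more influence on which regions become hubs. Whenever someone draws anatomical conclusions, I need separate figures for long-edge recovery and regional degree agreement.

But these students get sorted columns. Nothing in their files says which region is which, or what connects to what. Two networks with different hubs and identical distributions would produce identical homework. Distributions are the whole product, and they are exactly what the usual score compares.

I will therefore sweep a grid of both parameters, generating several networks per setting at the empirical edge count. For each of the four measures, I will find the largest gap between the synthetic and real cumulative distributions, then take the greatest of the four. The setting with the lowest average will supply the 500 networks.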